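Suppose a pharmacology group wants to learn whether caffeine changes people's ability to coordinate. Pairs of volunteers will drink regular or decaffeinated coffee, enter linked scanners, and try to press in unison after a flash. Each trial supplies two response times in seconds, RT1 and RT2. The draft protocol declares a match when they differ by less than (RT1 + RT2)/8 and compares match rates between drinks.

Tighten the margin gradually for fast responses, and tell volunteers that speed makes matching harder without revealing the formula or breakpoint. Independent reactions averaging 300 ms, with 40 ms standard deviations, produce differences with standard deviation 40√2 ≈ 57 ms. The 75 ms margin therefore admits roughly 80% without coordination. Define A = (exp(RT) − 1)/2.5 below 1.6 s, where it nearly meets RT, and A = RT thereafter. Requiring |RT1 − RT2| < (A1 + A2)/8 leaves 35 ms, admitting just under half. Real outcomes differ among labs, so test racing against coordinating locally.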